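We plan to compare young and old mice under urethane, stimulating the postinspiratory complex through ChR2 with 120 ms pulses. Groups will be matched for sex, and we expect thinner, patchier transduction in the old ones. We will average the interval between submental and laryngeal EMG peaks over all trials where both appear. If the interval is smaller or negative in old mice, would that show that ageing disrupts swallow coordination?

Best answer. Your groups will differ in how completely the stimulus recruits the circuit whose coordination you are judging. Even a healthy pattern generator may give disordered output when it is only partly engaged, so a defect in the stimulation can pass for a defect in the animal.

Here the patchier transduction travels with age. Any responses that aren't swallows will enter mainly the old group's average, and you could blame ageing for something that an equally patchy young mouse would also do.

The direction is particularly awkward for you. Sparse, uneven expression at this site can activate both muscle groups with the laryngeal peak ahead of the submental one, in bursts that are restricted to the pulse and scale with it. The pattern is provisional and its mechanism unproven, but mixing such trials with normal swallows would shrink or reverse your mean interval.

Give these responses their own category before averaging anything. Because peak order is your outcome, you need independent evidence of what each event is, so use five pulse lengths from 40 to 200 ms. Swallows should run past the short pulses and keep a fixed duration, while the lookalikes track the light. Count transfected cells on each side, blind to the recordings, and compare ages at similar totals and asymmetry. Finally, measure the interval in water-evoked swallows, which don't depend on the opsin, and attribute the change to ageing only if it holds in genuine swallows.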